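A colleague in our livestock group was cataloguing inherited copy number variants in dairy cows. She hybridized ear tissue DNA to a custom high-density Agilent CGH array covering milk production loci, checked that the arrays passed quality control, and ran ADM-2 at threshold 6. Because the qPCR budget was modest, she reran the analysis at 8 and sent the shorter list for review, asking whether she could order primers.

Most people would tighten the threshold first, the reviewer replied, but that can discard half the real variants. The score rewards length, so long, faint artifacts survive while short, real changes disappear. She should return to 6, accepting two-probe intervals and longer with absolute mean log2 ratios above 0.3. She should then require a third of the probes (two in three-probe calls) to reach +0.5 or −0.8, near a full single-copy change, and examine every profile before ordering. These lightly tested cutoffs exclude mosaics and need checking against small, known cattle variants.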